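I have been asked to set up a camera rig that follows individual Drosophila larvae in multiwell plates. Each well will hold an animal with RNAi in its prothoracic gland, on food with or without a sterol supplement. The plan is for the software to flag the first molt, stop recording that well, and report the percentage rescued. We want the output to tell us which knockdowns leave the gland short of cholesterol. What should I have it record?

A first molt can come from a broadly weakened ecdysone pathway, probably because leftover activity converts added sterol into just enough hormone. Cholesterol or 7-dehydrocholesterol takes most such larvae to a small second instar, and some get there unaided. My rig would flag them all, without locating any defect. I need it to keep recording and log size and furthest stage, checked by eye. I will include vehicle and ecdysone wells, compare each sterol with ecdysone at the third instar, and flag supply when cholesterol restores normal development.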